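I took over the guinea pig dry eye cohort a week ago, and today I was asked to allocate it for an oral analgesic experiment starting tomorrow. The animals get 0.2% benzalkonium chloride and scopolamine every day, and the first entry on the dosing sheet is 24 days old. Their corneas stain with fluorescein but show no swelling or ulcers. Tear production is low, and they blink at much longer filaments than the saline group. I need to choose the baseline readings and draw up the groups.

My inclination is to use today's readings, so I should ask what could make them misleading. With this regimen, trouble comes from measuring too soon. At about ten days the cornea is acutely damaged and hardly feels the filament, and by about three weeks it has swung to hypersensitivity despite continued exposure. A baseline taken before that swing would mix the drug's effect with the model's own development.

However, the clock runs from the first dose, and that was 24 days ago. The examinations agree with the calendar, since the eyes are dry, free of acute damage and more sensitive than controls. I have no reason to delay.

I will use today's thresholds, randomize by animal to drug or vehicle, and start tomorrow as requested. Both inducing agents stay on the daily sheet for the two weeks of treatment. I will test the groups on the same days, check that the vehicle animals stay hypersensitive, and count movement toward normal as relief provided the corneas look no worse.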